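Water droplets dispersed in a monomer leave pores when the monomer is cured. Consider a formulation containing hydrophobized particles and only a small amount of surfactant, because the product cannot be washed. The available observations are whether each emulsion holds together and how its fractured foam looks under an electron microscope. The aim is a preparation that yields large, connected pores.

Each pore wall records the film that separated two droplets. Particle shells support sturdy films, giving large, closed pores. Surfactant favors smaller droplets with thin films that open into windows. A large, open pore therefore needs both stabilizers at the interface.

Particles anchor only when suitably wetted. Premixed surfactant probably changes that wetting and can prevent a stable emulsion, so particles should meet water first.

Completed shells, however, probably admit little surfactant, which would explain why a small final dose can leave pores closed. Some interface should therefore form after the surfactant arrives.

Together, these conditions set the order. Disperse particles and initiator in monomer, and incorporate two of three water portions. Add the surfactant diluted in an equal mass of reserved monomer, incorporate the third portion, and cure. Shake in every portion, since centrifugal mixing that suits surfactant emulsions may fail with particles.

This reasoning rests on a proposed mechanism, and laboratory findings are inconsistent. Test it by holding the dose constant, adding it early, partway or last, and inspecting each foam for windows.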